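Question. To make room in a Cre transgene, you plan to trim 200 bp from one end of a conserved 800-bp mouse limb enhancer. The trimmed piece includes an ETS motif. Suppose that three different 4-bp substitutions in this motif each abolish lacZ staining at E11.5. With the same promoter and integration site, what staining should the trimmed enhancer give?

Model answer. The prediction uses damage to a part to forecast its absence. Where parts work together, these can differ, since a faulty member may obstruct others that could manage alone. Here the mutated motif might spoil a protein complex and disable the whole enhancer. Alternatively, trimming might remove a real activator along with a repressor that it opposes. Predicting blank limbs could therefore mean discarding a usable driver.

An enhancer silenced by several substitutions can still tolerate deletion of the region, so either outcome is possible. Test two nested truncations beside the wild type before calling the input required. If they stain, invert 50–80 bp around the motif in the full enhancer, with and without a substitution. Activity in both supports local disruption. Before dismissing an activator, especially if inversion fails to rescue, mutate neighboring sites alone and with the substitution. Raised or restored staining suggests a repressor.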